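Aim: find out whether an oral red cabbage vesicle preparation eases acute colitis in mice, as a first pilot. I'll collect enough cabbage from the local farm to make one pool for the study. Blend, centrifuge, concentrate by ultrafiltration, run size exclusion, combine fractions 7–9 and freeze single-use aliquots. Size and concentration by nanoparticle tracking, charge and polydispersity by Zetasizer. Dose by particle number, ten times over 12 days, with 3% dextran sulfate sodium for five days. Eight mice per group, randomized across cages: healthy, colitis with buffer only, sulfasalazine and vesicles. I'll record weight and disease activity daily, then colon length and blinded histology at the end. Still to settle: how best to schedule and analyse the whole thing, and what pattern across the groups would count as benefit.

Dextran sulfate sodium (DSS) injures the colonic epithelium, with signs appearing around its third to fifth day and often peaking a few days after withdrawal. Vesicles may vary with growing conditions, but every dose comes from one frozen pool, so harvest differences cannot affect this comparison.

Schedule: give DSS on days 4–8, gavage on days 1–5 and 7–11, and collect tissue on day 12, near peak injury. This tests protection, since dosing starts first. Gavage all groups alike, house healthy mice separately because DSS goes in the water, mix the other treatments within cages, record water intake and set humane endpoints.

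Analysis: make vesicles versus buffer-only colitis the primary comparison, with blinded histology as the primary outcome. Use mixed models for daily weight and disease activity, accounting for mouse and cage. Report effect sizes with confidence intervals, since eight per group detects only large effects.

Benefit: buffer-only mice are clearly sicker than healthy mice, while vesicle-treated mice have lower histology and activity scores, less weight loss and longer colons than buffer-only mice. Sulfasalazine provides a benchmark, which the vesicles need not match to justify a larger study.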